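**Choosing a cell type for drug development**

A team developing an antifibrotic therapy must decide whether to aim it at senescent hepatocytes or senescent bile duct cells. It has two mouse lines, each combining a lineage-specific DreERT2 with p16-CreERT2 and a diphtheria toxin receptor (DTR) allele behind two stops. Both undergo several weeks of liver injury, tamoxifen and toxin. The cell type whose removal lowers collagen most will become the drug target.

The ranking is only as sound as the control for each line. A lineage driver strips one stop from its entire population, and any leak through the second can turn prolonged toxin treatment into a source of fibrosis. This unwanted killing scales roughly as cell number × fraction recombined × chance of lethal leak. Hepatocytes vastly outnumber duct cells, so a shared control carrying only p16-CreERT2 and DTR could understate the hepatocyte benefit and misdirect the program.

Give each line its own littermate control, carrying its lineage driver and DTR, with identical injury, tamoxifen and toxin. Calculate benefit as mean control collagen minus mean triple-allele collagen, and compare those benefits with their uncertainties. Note that p16-CreERT2 effects remain unmatched unless further controls are added.

The artifact is thinly documented and its mechanism unproven. Before committing, put each control genotype through the schedule without liver injury, with and without toxin, and measure ALT, cell death and collagen. If background damage approaches the expected benefit, use another ablation system before choosing a target.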